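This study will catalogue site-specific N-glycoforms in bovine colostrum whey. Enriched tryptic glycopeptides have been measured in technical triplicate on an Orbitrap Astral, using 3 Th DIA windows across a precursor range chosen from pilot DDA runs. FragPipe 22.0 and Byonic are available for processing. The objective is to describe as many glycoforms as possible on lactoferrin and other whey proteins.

The primary analysis will be a direct Byonic search of DIA spectra using MS1-computed precursors, retaining replicated matches at 1% FDR. FragPipe's default glyco-N-DIA library will not define the catalogue, because only UniMod-listed glycans survive export. Losses may approach half, regardless of added runs or glycan entries. DIA-Umpire is expected to be much shallower, and treating DIA as DDA in MSFragger nearly fruitless. These expectations rest on limited plasma evidence, so we will report the fraction of DDA-identified peptide-glycan pairs exported for whey. Important assignments will undergo Y-ion and monoisotopic peak review.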